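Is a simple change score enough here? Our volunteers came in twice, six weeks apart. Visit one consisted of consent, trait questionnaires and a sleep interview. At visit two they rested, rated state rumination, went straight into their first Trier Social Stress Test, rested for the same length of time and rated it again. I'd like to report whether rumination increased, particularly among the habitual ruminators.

A change score reflects everything that happens between two ratings. When people repeat the stress test, reliable rumination increases over an early baseline can almost disappear, and a decline during intervening tasks can conceal a rise. That calls for checking each visit against both resting and immediate pre-stress ratings.

Your volunteers, though, met the stressor only once, directly after their resting rating. That rating already serves both purposes, and the interview visit was no prior exposure. Go ahead with post minus pre, reporting the mean and confidence interval for each trait group.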